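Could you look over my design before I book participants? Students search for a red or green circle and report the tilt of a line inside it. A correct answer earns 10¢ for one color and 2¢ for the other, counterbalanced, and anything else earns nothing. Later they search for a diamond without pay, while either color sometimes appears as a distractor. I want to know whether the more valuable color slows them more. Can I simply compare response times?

Yes. Payoffs mislead when a color is meant to be costly to attend to, yet missing it costs more than finding it. Attention to that color is then reinforced, and you would need to put the loss on correct answers and score misses as zero. Your colors both earn money. Finding them beats missing them by 10¢ and 2¢, exactly the ordering you intend. Keep your training, calculate each student's mean correct test response time with each distractor color, and run a paired comparison of high against low value.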